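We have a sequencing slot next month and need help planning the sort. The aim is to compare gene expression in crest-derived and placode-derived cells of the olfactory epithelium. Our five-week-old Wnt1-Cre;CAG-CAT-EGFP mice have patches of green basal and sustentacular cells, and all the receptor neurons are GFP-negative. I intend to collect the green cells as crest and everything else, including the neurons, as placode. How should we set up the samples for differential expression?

Cross your driver to ROSA26-lacZ before assigning an origin to either tube. CAG-CAT-EGFP can leave postnatal receptor neurons dark beside labelled neighbours with either Wnt1-Cre or P0-Cre, whereas P0-Cre with ROSA26-lacZ marks some of those neurons. Your "placode" sample could therefore contain lineage cells, and your gene list could mostly reflect neurons versus other cell types.

Then work through the following.

1. Establish what a negative means. Cross both reporters to an early ubiquitous Cre and, at five weeks, calculate labelled cells divided by marker-positive cells for every type you will collect. A value well below 100% means dark cells of that type cannot be assigned an origin. This checks expression after early recombination. For any driver acting later, also confirm recombination with a Cre active at that stage.
2. Stain both reporters with antibodies, using identically handled Cre-negative tissue for thresholds. Tyramide-amplified anti-β-galactosidase can be paired with OMP staining.
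3. Survey the whole epithelium, since clusters lie far apart. Tabulate fractions by mouse, cell type and reporter. Treat labelled basal cells under uniformly dark neurons as a warning.
4. If the reporters disagree, sort the dark neurons and test for the recombined allele by genomic PCR. Its presence indicates failed expression or detection. Its absence does not exclude past Cre activity.
5. Check the "crest" label too. Add P0-Cre on the validated reporter, look for local Cre expression and, ideally, trace without Cre. P0-Cre cannot establish the origin of ensheathing cells, which express P0 themselves.
6. For the live sort, validate ROSA26-YFP in the same way. Compare positive and negative cells within each cell type, with mice as replicates.

Labs have had mixed results with these reporters, and CAG silencing is an unproven explanation, so check the discrepancy in your colony. The breeding means postponing your slot.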